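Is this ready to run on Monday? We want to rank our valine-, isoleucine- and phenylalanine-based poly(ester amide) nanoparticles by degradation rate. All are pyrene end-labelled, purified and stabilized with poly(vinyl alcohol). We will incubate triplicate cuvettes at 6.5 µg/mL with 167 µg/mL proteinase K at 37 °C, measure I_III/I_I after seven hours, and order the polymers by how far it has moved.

Dispersions often give irreproducible spectra, but your stabilizer should take care of that. The weak point is using one reading of an indirect signal as a measure of progress. If such a signal turns around, the same value occurs both early and late, and the leading sample can appear to lag. At seven hours, your valine particles should be long past their maximum while the isoleucine ones are near theirs, so you could pick the wrong winner.

Expect these particles to begin at a water-like 0.61 and rise to 0.67–0.69 as they degrade. The ratio can crest while digestion is still under way and then settle near 0.65, possibly because fragments aggregate.

Replace the endpoint with a time course. Measure the intact particles, then read every few minutes at first and regularly afterwards, all at 37 °C, with enzyme-free controls. Plot the increase over baseline and rank by when it peaks, allowing roughly one hour for valine, six for isoleucine and ten for phenylalanine, plus time to see the turn.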